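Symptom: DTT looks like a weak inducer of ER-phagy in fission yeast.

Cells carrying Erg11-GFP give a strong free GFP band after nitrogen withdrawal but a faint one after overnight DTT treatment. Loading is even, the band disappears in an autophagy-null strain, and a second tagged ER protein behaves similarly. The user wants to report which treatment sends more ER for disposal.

Possible cause: DTT can suppress vacuolar proteolysis. Reporter that has arrived in the vacuole then stays full length and is scored as though it never left the ER. The shortfall can be large enough to put the treatments in the wrong order. None of the controls above detects this, since all still depend on cleavage.

Remedy: Base the ranking on readouts that work without digestion.

1. Prepare untreated, 10 mM DTT and nitrogen-free cultures. Sample every assay at matching times, beginning with 12 hours.
2. Keep the blots as evidence of autophagy-dependent processing.
3. Measure capture, the most informative addition, by treating fusion-defective *fsc1Δ* cells in the same way. Fix with 1% glutaraldehyde and 4% potassium permanganate and examine thin sections by electron microscopy.
4. Score autophagosomes that enclose a membrane ring. Report these double rings per cell from more than 50 cells per condition, chosen by one fixed rule. Total autophagosome counts would mix in bulk autophagy.
5. Repeat in *fsc1Δ yep1Δ*, scoring ordinary autophagosomes too. Labs disagree about whether this deletion is selective, so loss of double rings supports specificity only when ordinary autophagosomes remain under that treatment.
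6. Measure delivery in fusion-competent cells carrying Cpy1-mCherry. After background correction, calculate vacuolar GFP / whole-cell GFP and subtract the untreated ratio. GFP fluoresces without being cleaved, although this ratio is unvalidated and varies with vacuolar pH.
7. Order the treatments by capture and delivery, listing processing separately.

Interpretation: More capture or delivery with less cleavage under DTT suggests impaired degradation. Evidence for a reversal in fission yeast is thin, and protease inhibition is an unproven explanation, so check your own dose and time. The rings are identified as ER by appearance only. No correction factor is established, and with blots alone the ranking stays unresolved.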